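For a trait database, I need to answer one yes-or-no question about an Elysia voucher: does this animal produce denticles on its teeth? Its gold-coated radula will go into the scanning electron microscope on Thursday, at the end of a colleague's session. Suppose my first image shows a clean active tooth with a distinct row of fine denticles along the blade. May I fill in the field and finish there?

A single clearly denticulate tooth proves that its owner makes denticles. Searching both limbs matters when the first teeth look smooth, or when you want to describe the whole radula, since Elysia aowthai can carry both kinds of edge at once. Your field asks only about presence, and the image you describe would show it. Smooth teeth elsewhere could not reverse that answer, whatever made them smooth. If Thursday's first image is that clear, save it with the voucher number, enter "yes" and end the session.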